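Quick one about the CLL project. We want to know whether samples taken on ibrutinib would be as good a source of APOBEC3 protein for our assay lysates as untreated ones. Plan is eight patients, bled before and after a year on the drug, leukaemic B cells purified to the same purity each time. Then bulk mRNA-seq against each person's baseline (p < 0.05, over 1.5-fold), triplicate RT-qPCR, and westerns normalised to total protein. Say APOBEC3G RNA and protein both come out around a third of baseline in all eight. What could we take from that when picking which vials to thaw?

Standard expression normalisation works best on material such as cultured cells, where the populations compared have similar composition and similar amounts of RNA and protein per cell. Matched purification largely secures the first property here. The second is less certain, because ibrutinib makes CLL cells more quiescent, and they may become smaller and contain less RNA and protein.

For that to create a false threefold fall per cell, however, treated cells would need to contain about three times as much total protein. A modest decrease is much more likely, which would make their APOBEC3G yield per cell somewhat worse than the western suggests. Moreover, APOBEC3G per microgram of total protein is exactly the quantity that matters when choosing a lysate, so this normalisation suits the decision.

The methods also rely on the target being distinguishable from its relatives, and APOBEC3 family members are similar enough for some primers and antibodies to cross-react. Yet sequencing, RT-qPCR and a band of the expected size would all have to mislead by about the same amount in eight patients, which is unlikely. The result is specific to APOBEC3G, so an assay needing another family member would require that protein's own measurement. Whether the fall reflects the drug itself or a year of change in the circulating clone does not affect which vial contains more.

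The pretreatment vials are the ones to thaw for APOBEC3G. At comparable viability and recovery, they should provide about three times as much per microgram of lysate as the same patient's one-year sample, and the baseline westerns can identify the richest donors. On-ibrutinib vials are a usable fallback, but matching the APOBEC3G input would take roughly three times as much lysate protein, and possibly more than three times as many cells.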